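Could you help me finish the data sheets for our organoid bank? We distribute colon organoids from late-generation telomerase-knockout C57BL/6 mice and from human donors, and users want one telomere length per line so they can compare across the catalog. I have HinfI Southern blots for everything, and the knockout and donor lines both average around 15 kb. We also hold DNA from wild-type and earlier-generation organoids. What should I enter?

Entering 15 kb could overstate the knockout's telomeres two- to threefold. About 10 kb of a mouse HinfI fragment is subtelomeric, compared with a few kilobases in humans.

Blot equal, fluorometrically measured amounts of digested DNA from all your mouse generations together. Plot mean fragment length against total telomeric signal, confirm a straight line, and extrapolate to zero signal. Subtract that intercept from each mouse mean, and enter the remainder with its uncertainty and the raw value. Sequence any line lying near the intercept. Donor entries need their own offset or sequencing.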